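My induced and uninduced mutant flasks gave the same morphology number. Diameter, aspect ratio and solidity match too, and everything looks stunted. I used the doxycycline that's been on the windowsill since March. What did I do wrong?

Your doxycycline has most likely gone off. It degrades in light and warmth, especially in solution, so both flasks were probably uninduced. That would explain why everything is stunted and all the measurements match.

Make a fresh 10 mg/mL stock of doxycycline hyclate in water, using powder that has been stored cold and dark. Filter sterilise it and freeze single-use aliquots in foil at −20 °C. Add it only to cooled medium, and shield the flasks from light.

Next, use one spore batch to compare no doxycycline, the old stock at your usual dose, and fresh stock at about 1, 5 and 20 µg/mL, plus your usual dose if different. Add it at inoculation, since pellet shape is set early. Include the parent with and without the top dose to show normal growth and any effect of the drug itself. If only the fresh stock restores growth, you have your answer. Spotting spores on plates with the same additions is a cheap way to check first.

If fresh stock also fails, measure the target transcript a few hours after induction. No rise points to the strain or construct, so check it by PCR and try an independent transformant. If the parent is stunted even without doxycycline, look at the medium and spores instead.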